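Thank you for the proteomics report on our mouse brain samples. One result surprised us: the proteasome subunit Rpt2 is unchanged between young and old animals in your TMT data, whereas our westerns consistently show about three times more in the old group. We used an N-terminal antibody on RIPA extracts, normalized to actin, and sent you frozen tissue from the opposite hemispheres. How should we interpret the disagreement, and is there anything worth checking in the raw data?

I wouldn't conclude yet that total Rpt2 rises with age. Rpt2 is myristoylated at its N terminus, and an antibody against an unmodified N-terminal peptide can be nearly blind to that form on a western, even if the peptide omits glycine 2. Your band could therefore represent a small unmyristoylated pool that triples with age, whereas TMT mostly measures peptides from the rest of the protein. That remains a hypothesis, since your antibody may recognize both forms.

The other main possibilities are that RIPA extracts Rpt2 differently with age, or that actin is lower in the old extracts. TMT also compresses ratios through co-isolation, but that would rarely erase a threefold change.

In the raw data, the useful checks are whether several unique Rpt2 peptides agree, whether the spectra with least interference are also flat, and how the other five Rpt subunits behave. It's also worth searching for the N-terminal peptide with methionine removal and variable myristoylation. Its absence would say little, since it is easily missed, and a myristoylated peptide needs a lysine to carry a TMT label.

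The quickest experiment is to reblot your existing extracts with an antibody against an internal or C-terminal epitope, normalized to total protein. Include the original antibody on a duplicate blot. If only the N-terminal signal rises, pursue the modification by targeted mass spectrometry, and test whether the antibody favors nonmyristoylated G2A Rpt2 over wild type, using a C-terminal tag to match amounts. If neither signal rises, suspect actin. If both do, compare RIPA supernatants, pellets and whole SDS lysates from matched regions.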